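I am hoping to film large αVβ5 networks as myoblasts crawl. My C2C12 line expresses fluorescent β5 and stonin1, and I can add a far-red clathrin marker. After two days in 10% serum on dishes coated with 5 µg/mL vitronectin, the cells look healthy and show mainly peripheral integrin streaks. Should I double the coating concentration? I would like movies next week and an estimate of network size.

Those streaks are probably focal adhesions, as expected this early. Large networks take around ten days on vitronectin, so change to fibrillar collagen I. Spread cold, neutralized collagen very thinly, let it set at 37 °C for half an hour, and seed onto the wet film in serum. Record on days one to three, alongside a vitronectin dish, as the timing advantage is only qualitatively documented.

Measure size from the connected meshwork carrying both β5 and stonin1. Score clathrin plaques separately, because they occupy only a minority of that meshwork.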